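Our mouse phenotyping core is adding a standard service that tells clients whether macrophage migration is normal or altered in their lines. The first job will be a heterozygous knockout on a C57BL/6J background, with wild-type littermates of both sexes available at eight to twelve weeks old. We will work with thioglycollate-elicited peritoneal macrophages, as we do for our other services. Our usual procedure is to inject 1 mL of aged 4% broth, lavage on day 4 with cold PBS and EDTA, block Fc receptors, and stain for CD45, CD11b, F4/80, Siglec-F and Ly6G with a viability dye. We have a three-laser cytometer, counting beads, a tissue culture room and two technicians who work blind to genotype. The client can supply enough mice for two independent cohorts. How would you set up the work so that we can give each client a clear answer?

Your usual procedure will count recruited macrophages well, but a day 4 count could mislead as a measure of migration. A heterozygote might have fewer circulating monocytes, a weaker inflammatory response to the broth, or macrophages that die sooner or cling to the peritoneum during lavage. Any of these could lower the yield with movement entirely normal, and a second cohort would reproduce the error. I think this is the main risk, and it calls for watching equal numbers of cells respond to the same stimulus.

Background and age worry me much less, because you have littermates, and blinding covers handling bias. Eosinophils and neutrophils could make equal numbers of lavage cells contain unequal numbers of macrophages, but your panel and beads already let you correct for that. Elicited cells have also been selected for reaching the peritoneum, which may hide a mild defect, so your verdict should name the cell type tested.

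A normal result carries its own risk. One lost allele may have a small effect, and a noisy or unresponsive assay would make every line look normal.

I would keep your harvest and staining, and base the verdict on a transwell assay. Load equal numbers of viable macrophages from each mouse, with littermates on the same plate, over C5a or medium alone. Count F4/80-positive cells on the membrane's underside after about four hours, relative to a parallel input well, since few will fall into the lower chamber. Include pertussis toxin-treated wild-type cells in each run to show that you can detect a defect. Treat the mouse as the replicate, with sex and cohort in the analysis. Report altered when both cohorts agree and the confidence interval excludes no change, normal when it lies within a margin agreed beforehand, such as 25%, and otherwise inconclusive. List peritoneal yield separately as accumulation.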